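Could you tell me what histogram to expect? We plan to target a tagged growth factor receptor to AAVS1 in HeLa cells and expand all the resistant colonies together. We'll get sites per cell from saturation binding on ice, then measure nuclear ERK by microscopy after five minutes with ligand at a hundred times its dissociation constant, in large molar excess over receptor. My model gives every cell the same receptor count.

Ligand depletion would be the usual worry, but your large excess over receptor disposes of it.

I'm less sure about describing a mixed population with one representative member. Individuals that pass the same selection can differ greatly in whatever wasn't selected, and their average may describe hardly any of them.

Your colonies are chosen for resistance, and binding averages over all their descendants. If they express evenly, a single shifted ERK peak is plausible. If they don't, you may see a smear, or responders beside cells that behave like the parental line. Your model would then overcount responders and underestimate their receptors, and you might mistake the two groups for evidence of a switch within the ERK pathway.

A defined locus and antibiotic selection don't guarantee clone-like expression. In Flp-In pools, receptor levels can extend from below detection to very high, depending on the receptor. Nobody has established why, so I can only suspect the same at AAVS1.

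For now, regard the shape as unknown and prepare several predictions with the same mean: your narrow one, and broad ones with 25% and 50% negative cells. Try giving the negatives a few receptors too, since undetectable amounts may signal. Then settle it by staining the tag together with ERK. Find cells by their nuclei, set the tag threshold on parental HeLa cells, and compare ERK in positives and negatives from the same well.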